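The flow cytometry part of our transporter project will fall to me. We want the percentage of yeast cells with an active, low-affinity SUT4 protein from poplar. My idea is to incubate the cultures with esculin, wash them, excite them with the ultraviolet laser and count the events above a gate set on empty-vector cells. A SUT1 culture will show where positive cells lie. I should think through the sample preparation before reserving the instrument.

A gate can only separate cells that have taken up enough dye. With the standard 1 mM esculin, working SUT4 cells could lie on top of the empty-vector peak, and I would report almost no active cells. SUT1 would shift nicely anyway, so it offers no protection.

Potato StSUT4 is known to behave this way in yeast, with a clear signal appearing at 8 mM. I have a different protein and instrument, and outcomes vary among labs, so I need one comparison of my own.

My starting condition will be 8 mM esculin, fully dissolved in 25 mM phosphate at pH 5, with an hour of shaking at 30 °C and two washes. On the first day I will also load all three strains at 1 mM. Each concentration needs its own empty-vector gate, because more dye may raise the background. Parallel tubes will get 20 mM sucrose or sorbitol during loading, and real transport should fall much more with sucrose.

I will collect the percentages at the lowest concentration that produces a sucrose-sensitive shift beyond the matched control.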